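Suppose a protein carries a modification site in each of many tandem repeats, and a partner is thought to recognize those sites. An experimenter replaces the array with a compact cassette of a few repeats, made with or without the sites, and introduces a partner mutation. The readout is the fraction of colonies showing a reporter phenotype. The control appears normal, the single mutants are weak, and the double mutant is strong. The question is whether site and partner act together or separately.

Every frequency measured here depends on three genetic variables: site, partner and repeat number.

Fix the repeat number and assume negligible background. Let the single mutants give frequencies a and b. If their defects act independently, a colony escapes both with probability (1 − a)(1 − b), so the double gives a + b − ab. If both break the same step, the second adds little, giving about max(a, b).

Both predictions hold only at that fixed length. Now suppose extra repeats buffer the combined defect. Removing them could leave the control normal and the site mutant unchanged while greatly raising the double's frequency. Those controls therefore cannot justify carrying a conclusion from the cassette to the native protein.

It follows that you must substitute every repeat of a native-length array at the endogenous locus. Measure all eight genotypes and test the predictions separately at each length, reporting replicate uncertainty because they nearly coincide at low frequencies. Assign the pathway at native length, where epistasis supports a shared route. Synergy confined to the cassette indicates buffering by length.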